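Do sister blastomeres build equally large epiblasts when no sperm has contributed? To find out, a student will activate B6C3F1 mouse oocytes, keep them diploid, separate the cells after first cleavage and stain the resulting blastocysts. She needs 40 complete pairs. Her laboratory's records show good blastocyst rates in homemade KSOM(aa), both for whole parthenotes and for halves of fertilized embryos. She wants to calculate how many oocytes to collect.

Follow one oocyte. It becomes a diploid 2-cell embryo with probability a, survives splitting as a pair with probability s, gives two blastocysts with probability q, and is recovered through imaging with probability r. Forty pairs therefore require 40/(a × s × q × r) oocytes.

Her records cannot supply q. Each describes parthenogenesis or splitting alone, and embryos subjected to both can largely fail in KSOM(aa) that supports either. Because q is a divisor, assuming five times its true value leaves her with eight pairs.

She must therefore measure q on split parthenotes. She should start with SAGE 1-Step, a commercial single-step human IVF medium, alongside another such as G-TL, giving each about 25 pairs from shared activations and including intact controls. After splitting within five hours of cleavage, she cultures the cells singly for 72 hours and counts pairs with two, one or no blastocysts. The better medium's lower confidence bound for q goes into the formula.

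The KSOM(aa) failure is known from only one laboratory, so adding her own batch as a third arm would show whether it applies.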